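An assay undercounts whenever its signal demands more than the activity being sought. Bacteria that cut the polymer levan are often picked by the clear halos they make in agar. But clearing probably takes extensive digestion, and active clones can make cloudy halos and be passed over.

Similarly, immunologists pick T cell receptors by whether the cells multiply on meeting a tumour. Some cells kill without measurably dividing, possibly for want of additional stimulation, so useful receptors get discarded. Both screens set a second hurdle.

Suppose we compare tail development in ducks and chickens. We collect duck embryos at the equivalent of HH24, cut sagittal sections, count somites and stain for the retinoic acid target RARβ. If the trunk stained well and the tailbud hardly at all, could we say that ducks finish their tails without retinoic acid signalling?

RARβ is our clear halo: we see it only if cells both receive the signal and can respond through that gene. We might therefore dismiss a working pathway. In late chick tailbud, RARβ does underreport, while Crabp2 shows the activity, perhaps because it uses DR1/DR2 response elements rather than DR5.

For duck this is only a suspicion, so probe for both genes. Culture matched tailbuds for 24 hours with vehicle or RAR and RXR antagonists, starting from the chick dose of 5 µM, and develop them together. Whatever the trunk shows, base your conclusion on a target whose tailbud staining falls under blockade.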